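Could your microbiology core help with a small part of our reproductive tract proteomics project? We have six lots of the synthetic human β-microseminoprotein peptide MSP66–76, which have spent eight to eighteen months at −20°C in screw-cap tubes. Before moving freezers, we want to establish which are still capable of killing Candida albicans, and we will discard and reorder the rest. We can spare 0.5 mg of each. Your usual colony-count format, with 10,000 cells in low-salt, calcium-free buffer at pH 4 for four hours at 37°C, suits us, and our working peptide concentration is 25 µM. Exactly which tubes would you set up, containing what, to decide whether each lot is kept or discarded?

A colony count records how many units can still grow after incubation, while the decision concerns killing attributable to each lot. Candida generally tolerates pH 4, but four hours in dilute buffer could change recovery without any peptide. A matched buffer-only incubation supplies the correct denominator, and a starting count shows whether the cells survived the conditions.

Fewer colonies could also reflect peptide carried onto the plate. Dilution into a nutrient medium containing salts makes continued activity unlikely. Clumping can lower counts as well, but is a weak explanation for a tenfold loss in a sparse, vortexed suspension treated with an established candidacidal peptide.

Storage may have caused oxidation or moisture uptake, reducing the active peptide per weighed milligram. But must a lot that fails have lost its peptide for good? Discarding assumes so, yet intact peptide with an inhibitor bound would give the same count. The assay calls for calcium-free buffer, which makes metal ions worth considering, and leaving calcium out of a buffer does not remove any that arrives with the sample. A chelator could.

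That is only a possibility, and nothing in the storage history predicts it. It has been found experimentally that these peptides can lose killing activity at −20°C and regain it with EDTA. Trace calcium is the suspected cause, and evidence on how fully they recover is thin. Testing each lot with and without EDTA will show whether it applies here. Since EDTA can itself inhibit fungi, it needs its own denominator.

Set up triplicates of each lot at 25 µM, both alone and premixed with 25 µM EDTA, plus shared buffer-only and EDTA-only triplicates: 42 tubes in the usual format. Keep lots that clearly kill against the matching control in either condition, labelling those that need EDTA. Discard only those that fail both while the controls remain viable.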